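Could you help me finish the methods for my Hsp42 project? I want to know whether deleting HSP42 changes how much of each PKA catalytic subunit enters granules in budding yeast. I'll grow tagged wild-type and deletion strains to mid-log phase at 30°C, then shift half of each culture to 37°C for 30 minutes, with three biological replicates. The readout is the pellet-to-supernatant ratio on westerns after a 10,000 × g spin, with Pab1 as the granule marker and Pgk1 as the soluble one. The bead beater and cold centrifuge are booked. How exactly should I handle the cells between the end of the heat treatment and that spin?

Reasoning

What could put PKA in the pellet besides heat? Washing live yeast in glucose-free buffer starts a starvation response within minutes. That can itself move PKA subunits into granules. Unbroken cells also pellet, but a clearing spin and Pgk1 cover that.

Could real granules leave nothing in the pellet? This worries me more. A shift to 37°C is mild. Any assemblies may be liquid-like and dissolve on cooling, dilution or bead beating. Both strains would then look soluble, hiding an Hsp42 effect. Would Pab1 warn me? Not reliably. It sediments strongly after harsher heat but may stay mostly soluble at 37°C. Would snap freezing solve it? It would stop changes during harvest, but not dissolution in the lysate.

I think that loss is a substantial risk, though not a certainty. So I would crosslink before harvesting, treating the 30°C controls identically. The following conditions are starting values.

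At 30 minutes, add formaldehyde to 1 percent directly to each culture. Shake for 10 minutes at its own temperature. Quench with 250 mM glycine for five minutes. Collect at 3,000 × g for three minutes at 4°C, wash once in cold buffer and freeze in liquid nitrogen.

Resuspend in cold 50 mM HEPES at pH 7.5, 100 mM potassium acetate, 2 mM magnesium acetate and 0.5 percent NP-40, with protease inhibitors. Bead beat for four 30-second bursts, with a minute on ice between them. Clear at 500 × g for three minutes. Take that supernatant straight to the 10,000 × g spin. Afterwards, heat both fractions in SDS buffer at 95°C for 20 minutes to reverse the crosslinks.

Could fixation create its own pellet? It could, so first compare fixed and unfixed samples at both temperatures. Adopt the fixed protocol if Pgk1 stays soluble and unheated PKA background stays low.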